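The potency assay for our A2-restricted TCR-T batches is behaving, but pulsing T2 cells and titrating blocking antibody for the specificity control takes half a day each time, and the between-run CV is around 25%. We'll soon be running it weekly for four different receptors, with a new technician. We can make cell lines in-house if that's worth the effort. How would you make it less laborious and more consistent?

I'd make stable target lines and freeze them as assay-ready vials. At four receptors weekly, the two or three months of setup should pay back.

Put HLA-A2 into K562, then add a minigene for each antigen with a fluorescent marker. Each receptor gets its own positive target, and another receptor's target serves as its negative once you've excluded cross-reactivity. If an epitope is poorly processed, use a single-chain peptide-HLA trimer, checking that the receptor recognises it.

To replace antibody blocking, add antigen-expressing cells without A2. An expression-matched A2 mutant that abolishes recognition also works. For that, I'd try V152E (mature heavy-chain numbering) in a trimer first, since the familiar K66A can leave residual activation and lower surface expression. V152E may not silence all four receptors, so check that each falls to background while still responding to the matched wild-type trimer.

Choose clones with moderate expression, since very strong stimulation can hide a weak batch. Bank a year's supply, and fix the thawing procedure, cell numbers and timing. A reasonable start is 20,000 targets with TCR-positive effectors at 3:1, 1:1 and 1:3, reading IFN-gamma after 18 to 24 hours.

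Run a frozen reference batch for each receptor on every plate and report relative potency. Start that now, because it may cut your CV more than anything else. Bridge old and new formats over about six runs, including the new technician and a deliberately weakened batch, and involve QA first if this is a release assay.

If the receptors are likely to change soon, bulk-pulsed frozen T2 aliquots are the better investment, provided the response survives thawing.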